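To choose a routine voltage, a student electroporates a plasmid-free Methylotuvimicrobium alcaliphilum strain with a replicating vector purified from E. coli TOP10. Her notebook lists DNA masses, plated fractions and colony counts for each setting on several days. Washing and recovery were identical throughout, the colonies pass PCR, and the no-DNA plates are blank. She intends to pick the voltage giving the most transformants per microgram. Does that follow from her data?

Colonies arise when DNA enters surviving cells and establishes, so the expected count equals efficiency × micrograms of DNA × fraction plated. In this species, plasmid from a host lacking Dcm methylation can push efficiency toward zero, hiding any effect of voltage. Her vector came from TOP10, which is Dam⁺ Dcm⁺, so that obstacle is absent.

Rearranging gives efficiency = colonies / (micrograms of DNA × fraction plated). She should calculate this for every pulse, compare settings within each day and choose the consistently best voltage, just as she intended.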